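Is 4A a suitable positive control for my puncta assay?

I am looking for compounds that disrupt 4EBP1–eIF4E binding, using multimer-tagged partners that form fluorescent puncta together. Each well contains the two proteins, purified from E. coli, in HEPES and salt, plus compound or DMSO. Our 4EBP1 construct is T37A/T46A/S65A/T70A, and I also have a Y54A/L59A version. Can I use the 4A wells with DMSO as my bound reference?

Taking 4A as fully bound is standard, but can mislead in live-cell puncta reporters, where inhibiting mTORC1 can raise its signal further, probably through other phosphorylation sites. Labs differ on this, so check with Torin1 if you ever move into cells.

Your wells contain bacterially made proteins with no kinase or ATP, so that regulation is absent. Go ahead with 4A plus DMSO as the bound reference and Y54A/L59A as background. Keep protein concentrations, solvent and incubation time equal, confirm that the two controls separate clearly, and scale compound wells between them.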